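The standard sludge test is meant to show how much of a polymer microbes consume. It counts all carbon disappearing from solution, including fragments that probably just cling to sludge or glass. An early check for sticking can pass while the final figure remains far too high.

Calipers are meant to size tumours in a mouse's cheek, but they also span normal muscle. A nearly tumour-free animal can therefore qualify for a trial, and blinding the measurer does not help.

Both totals include something extra that a sensible precaution leaves untouched.

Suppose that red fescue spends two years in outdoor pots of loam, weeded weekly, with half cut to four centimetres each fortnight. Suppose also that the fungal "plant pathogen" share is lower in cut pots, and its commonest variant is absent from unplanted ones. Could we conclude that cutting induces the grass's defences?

The argument assigns an entire sum to one component, so changes in the others would be misattributed.

- **Target:** Consumed carbon and tumour correspond to fescue pathogens.
- **Extra:** Stuck fragments and muscle correspond to parasites of other plants.
- **False reassurance:** The early check and blinding correspond to weeding and unplanted pots.

If cutting suppresses a moss parasite, we would credit fescue with a defence it never mounted.

One taxon with moss as its likely host can indeed produce most of such an effect. Moss outlasts weeding, and a fungus may miss unplanted pots because they are sunnier or drier.

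Find which variants supply the difference and check their known hosts. Then refit without the dominant one and any specialists on other plants, giving both effect sizes. If the effect vanishes, report that taxon's response. Test defences only if fescue's plausible pathogens decline.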